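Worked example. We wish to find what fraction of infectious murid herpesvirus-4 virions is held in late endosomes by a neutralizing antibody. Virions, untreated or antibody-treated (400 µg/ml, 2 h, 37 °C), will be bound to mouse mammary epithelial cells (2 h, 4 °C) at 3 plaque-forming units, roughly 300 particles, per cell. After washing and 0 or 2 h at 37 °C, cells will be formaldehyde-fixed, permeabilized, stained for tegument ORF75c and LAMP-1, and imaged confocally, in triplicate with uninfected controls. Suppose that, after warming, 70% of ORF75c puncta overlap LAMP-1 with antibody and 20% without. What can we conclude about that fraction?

Let's start with what we are counting. We add 300 particles but only 3 plaque-forming units per cell, and ORF75c staining cannot tell which particles would have made plaques. To convert puncta into infectious virions, we must assume that this 1% traffics like the rest.

Doesn't using the same stock in both arms cancel that problem? It does for asking whether antibody changes bulk trafficking. But we could put every infectious particle inside or outside LAMP-1 compartments and move our percentage by only about one point. The other 99% may be competent but unlucky, in which case they could be representative, or they may be defective. These images cannot tell us which.

Now let's check the denominators. Fusion releases tegument, so successful virions tend to stop being puncta, while blocked ones stay countable. Our 20% and 70% therefore describe differently selected survivors, and we cannot subtract them to get 50% retained. Counting puncta per cell against time zero would help estimate that loss.

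We can conclude that antibody shifts the remaining detectable particles towards late endosomes or lysosomes, consistent with blocked escape. The fraction of infectious virions held there remains undetermined. For that we need a functional measurement, such as whether infectivity can be rescued from those compartments.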